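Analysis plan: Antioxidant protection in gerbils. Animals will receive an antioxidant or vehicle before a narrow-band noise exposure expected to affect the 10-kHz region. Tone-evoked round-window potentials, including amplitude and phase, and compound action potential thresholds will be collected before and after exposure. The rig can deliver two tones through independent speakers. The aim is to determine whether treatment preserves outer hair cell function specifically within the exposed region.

Most investigators would first probe at 10 kHz and suppress with an adjacent tone. That selects cells whose rapidly varying phases largely cancel, leaving little signal in which to detect injury.

We will instead sweep a 55 dB SPL suppressor across the 10-kHz region, with a 30 dB SPL probe at the suppressor frequency divided by 2.1. The suppressed cells then respond to the probe nearly in phase. Our outcome is the change in the residual, defined as the complex probe-frequency microphonic without the suppressor minus that with it. Results will be indexed by suppressor frequency, since that sets the place assessed, and checked against threshold shifts.

Chinchilla residuals lie roughly 8 dB below the probe-alone response with this spacing, versus 18 dB with adjacent tones. These values rest on limited evidence and may differ in gerbils, so pilot recordings will establish the deficit D in decibels. Probe-alone averaging will be multiplied by 2 × 10^(D/10) per condition, and baseline residuals must exceed noise by at least 6 dB.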